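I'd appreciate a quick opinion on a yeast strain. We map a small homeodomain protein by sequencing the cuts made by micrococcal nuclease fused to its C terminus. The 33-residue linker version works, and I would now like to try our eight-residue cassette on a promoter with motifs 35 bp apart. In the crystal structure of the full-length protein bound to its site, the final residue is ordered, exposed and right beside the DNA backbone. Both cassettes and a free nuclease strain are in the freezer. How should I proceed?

Go ahead and build the eight-residue fusion. Short linkers become risky when another domain holds the tagged end away from DNA, leaving the nuclease too little reach. They tend to make little difference when that end is already a long floppy tail. Your structure shows a fixed attachment point next to the backbone, so neither concern applies, and you have no reason to redesign the construct or switch ends.

Follow the ordinary workflow. Confirm calcium-dependent digestion on a gel, then collect samples from 10 to 60 seconds, running your existing fusion and the free nuclease strain in the same session. Pick the time with the clearest signal over background at known targets. Scale each base's fragment-end count by genome size divided by mapped fragments, and subtract the identically scaled control.

Next, align strong solitary motifs in one orientation and average their signal for each fusion. Those profiles will show whether the cuts have actually moved closer. Use whichever separates your two sites better, and confirm the assignment by mutating each motif in turn.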